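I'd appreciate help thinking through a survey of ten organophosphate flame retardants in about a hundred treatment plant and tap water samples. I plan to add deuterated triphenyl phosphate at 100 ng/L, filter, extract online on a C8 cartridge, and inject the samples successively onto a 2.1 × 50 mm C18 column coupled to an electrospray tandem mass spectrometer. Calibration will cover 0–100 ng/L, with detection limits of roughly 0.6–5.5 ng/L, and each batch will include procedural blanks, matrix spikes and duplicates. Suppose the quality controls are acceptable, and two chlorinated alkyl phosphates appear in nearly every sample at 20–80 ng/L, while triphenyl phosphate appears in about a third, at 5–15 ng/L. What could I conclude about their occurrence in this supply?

The first consideration is background, because these compounds occur in plastics, laboratory dust and instrument components, and an online cartridge concentrates contamination along with the sample. To explain the chlorinated compounds, however, background or carryover between injections would have to contribute tens of ng/L. Procedural blanks passing through the same filter, cartridge and column would reveal that, as they would any unlabelled triphenyl phosphate in the internal standard. Acceptable blanks make this explanation unlikely. Contamination during collection lies outside those blanks, but would need to be both substantial and nearly universal to create the main pattern.

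The second is the use of one internal standard for ten compounds. Deuterated triphenyl phosphate closely tracks its unlabelled counterpart, but the more polar chlorinated esters may differ in C8 retention, filter losses and ion suppression. Matrix spikes test that mismatch directly. With acceptable recoveries, any remaining bias is probably a few tens of percent at most, which could shift the concentrations modestly without erasing detections several times above even the highest detection limit.

The third is that triphenyl phosphate lies nearer the method's lower limit. Small differences in concentration could move samples across the threshold, so its detection frequency depends on that threshold, and the lowest values may fall below the quantification limit. This qualifies the figure of one third without undermining the detections.

The results would therefore support the conclusion that the two chlorinated alkyl phosphates are widespread in the sampled supply at about 20–80 ng/L, while triphenyl phosphate is detected less often, at about 5–15 ng/L. This is chemically reasonable, since the chlorinated esters are soluble, persistent and poorly removed by conventional treatment. Undetected compounds should be reported as below their individual limits. Removal efficiency or contributions from plumbing would require matched raw, finished and tap water comparisons.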